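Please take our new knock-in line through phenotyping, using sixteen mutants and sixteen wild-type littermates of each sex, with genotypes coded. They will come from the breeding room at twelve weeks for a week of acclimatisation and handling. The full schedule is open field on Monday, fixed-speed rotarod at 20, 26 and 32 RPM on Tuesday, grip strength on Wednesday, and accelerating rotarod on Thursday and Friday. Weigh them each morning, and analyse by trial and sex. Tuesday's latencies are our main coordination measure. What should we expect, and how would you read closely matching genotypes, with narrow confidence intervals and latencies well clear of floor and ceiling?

Tuesday will be the first time these mice meet the rod, so I expect shorter latencies as speed rises, some improvement with practice, and perhaps earlier falls in the heavier males. My main worry in advance would be that 20 to 32 RPM is too much for untrained animals. If nearly all fell at once, the genotypes would match whatever their coordination, just as they would if the task were so easy that all reached the cutoff. Latencies well clear of both limits remove that concern, because the test had room to show better or worse performance.

Stamina could run down across the three speeds while practice works in the other direction. Both genotypes follow the same sequence, however, and a difference in tiring or learning should appear in the analysis by trial. Near-perfect cancellation at every speed seems unlikely. Lighter mutants might mask a small deficit, but the daily weights will show whether that is even a candidate. Monday's open field is too undemanding to leave them tired, and the later tests cannot affect Tuesday's measure.

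With thirty-two coded animals per genotype, littermate controls and narrow intervals, I would not blame agreement on noise or handling bias. A phenotype could still emerge with age, and grip strength or the accelerating rod could reveal differences in strength or learning, but none of those would invalidate the fixed-speed result.

I will run the schedule as written. If the genotypes match as described, I will report with reasonable confidence that the knock-in has no appreciable effect on fixed-speed rotarod coordination at about thirteen weeks in either sex, giving the interval limits as the largest differences compatible with the data.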